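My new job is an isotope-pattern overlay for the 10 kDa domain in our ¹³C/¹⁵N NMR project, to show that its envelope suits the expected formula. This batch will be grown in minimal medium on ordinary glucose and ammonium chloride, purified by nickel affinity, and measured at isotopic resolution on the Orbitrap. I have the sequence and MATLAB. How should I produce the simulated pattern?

A labeling project makes me ask whether I'd be running software outside the conditions it was written for, where built-in assumptions can spoil a precise-looking answer. Near full ¹³C/¹⁵N enrichment, isotopicdist with just its abundances edited can put protein peaks over 15 ppm out, probably because its window and reference still suit natural material. I'd want a direct calculator such as emass for that.

That problem requires enrichment, though, and cells fed ordinary glucose and ammonium chloride make protein at natural abundance. This is exactly what the function was designed for. I'll give isotopicdist the formula, keep its default abundances, and convert the masses to the observed charge state. Then I'll scale both patterns to a maximum of 100 and draw the overlay.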